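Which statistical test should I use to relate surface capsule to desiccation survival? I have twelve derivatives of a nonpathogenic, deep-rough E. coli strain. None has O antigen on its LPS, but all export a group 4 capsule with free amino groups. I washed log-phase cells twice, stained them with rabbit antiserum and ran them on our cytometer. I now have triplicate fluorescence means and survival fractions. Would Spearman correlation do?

**Best answer:** Yes, but remeasure capsule first. Live staining of such cells can be weak and erratic, probably because capsule washes off, so your ranks may reflect handling.

Pellet once, gently, without washing. Agitate overnight at room temperature in PBS with 0.5% formalin, then wash and stain. Formaldehyde probably anchors the polymer through its amino groups, and polyclonal binding can survive this. Fixing afterward is too late.

Evidence covers just one polymer, so confirm on split cultures that fixation strengthens and steadies staining while polymer-negative cells stay negative. Then subtract secondary-only means and correlate.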